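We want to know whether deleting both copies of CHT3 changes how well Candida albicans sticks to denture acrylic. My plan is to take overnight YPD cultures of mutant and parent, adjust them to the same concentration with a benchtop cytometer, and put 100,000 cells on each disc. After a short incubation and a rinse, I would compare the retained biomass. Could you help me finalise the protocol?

Your adhesion comparison depends on the inoculum, so settle that first. This mutant clusters in YPD, and each cluster is one cytometer event. At m cells per particle, you would load 100,000 × m cells, and the extra biomass could pass for better adhesion.

Score cell bodies in a few hundred particles of each strain. If the mutant clusters, first try Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v), where it shows no evident separation defect at 30°C. Grow both strains at that temperature for 24 hours, restreak onto fresh plates for 14 hours, then collect, wash and resuspend in PBS, with no broth step.

Rescore blind beside identically washed 30°C YPD cultures of both strains. The broth mutant should cluster; otherwise, check the strain and scoring. Look again after the disc incubation, since separation may not last if growth resumes in liquid.

If the plate-grown strains match, load equal counts. If clusters remain, multiply counts by each strain's m to equalise cell numbers, and report the result as a comparison of inocula that differ in clustering.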